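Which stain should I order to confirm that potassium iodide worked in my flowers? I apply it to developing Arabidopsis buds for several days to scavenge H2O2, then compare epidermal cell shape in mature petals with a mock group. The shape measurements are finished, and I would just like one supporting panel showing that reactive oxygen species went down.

You need two dyes, because those species may move in opposite directions. Prolonged iodide treatment leaves mature petals with less H2O2 signal and more superoxide signal. A peroxide panel alone would hide that shift and invite you to credit the whole phenotype to H2O2 loss.

Order dihydroethidium (DHE) for superoxide and CM-H2DCFDA for H2O2. Stain separate sibling petals at stage 14 for half an hour, using 40 µM and 10 µM respectively in 50 mM phosphate, pH 7.4. Rinse the CM-H2DCFDA set three times. Choose DHE gain using treated petals and CM-H2DCFDA gain using mock, then hold both constant while imaging the middle of the adaxial blade.

Calculate (treated − background)/(mock − background) for each dye. Expect DHE to exceed one and CM-H2DCFDA to fall below it. A parallel treatment with the superoxide scavenger n-propyl gallate, at 5 mM, should reduce DHE.

Reports are mixed, and iodide can even lower superoxide staining in roots that overproduce reactive oxygen species, so let your own comparison decide what the legend says.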